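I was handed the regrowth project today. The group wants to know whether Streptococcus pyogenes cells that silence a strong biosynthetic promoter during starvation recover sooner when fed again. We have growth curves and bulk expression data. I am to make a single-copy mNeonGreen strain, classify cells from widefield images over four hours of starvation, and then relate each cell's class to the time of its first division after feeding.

My recovery comparison depends on seeing cells dim. Plain mNeonGreen would linger and make silent cells look active. I would normally add an ssrA degradation tag ending in ASV, but that leaves this species almost invisible, so I would be classifying noise. I will use its own tag ending in LDD, which is supposedly stable yet should lose about half its signal in three hours while remaining visible. That expectation has narrow support, so I will check visibility against promoterless cells and define silence using starved cells with translation blocked.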